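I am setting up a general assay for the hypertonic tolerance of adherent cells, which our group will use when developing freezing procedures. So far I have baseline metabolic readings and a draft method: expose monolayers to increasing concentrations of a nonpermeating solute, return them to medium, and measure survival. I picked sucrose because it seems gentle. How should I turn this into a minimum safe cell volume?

Derive that volume from two solutes, because apparent tolerance can change with the one you use. Despite its gentle reputation, sucrose can be harder on endothelial monolayers than nominally equivalent NaCl. Reports are mixed, so establish the size and direction of any gap for each cell type.

1. Prepare paired sucrose and NaCl solutions from 500 to 4000 mOsm/kg in a common isotonic buffer containing calcium and magnesium. The 1500 pair needs roughly 375 g sucrose or 38 g NaCl added per kilogram of water. Use osmometry, since concentrated sucrose exceeds its ideal osmolality.
2. Treat neighbouring wells for 15 minutes, including identically washed isotonic controls. Restore isotonic conditions and reassay after a day in culture.
3. Divide each reading by its baseline, then by the control ratio, and plot the solutes separately. Overlap supports shrinkage as the cause, while separation suggests something additional.
4. Select an osmolality that cells tolerate well in both. Isotonic osmolality divided by that value is the minimum relative osmotically active volume.

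Finally, test that limit with your complete cryoprotectant procedure.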